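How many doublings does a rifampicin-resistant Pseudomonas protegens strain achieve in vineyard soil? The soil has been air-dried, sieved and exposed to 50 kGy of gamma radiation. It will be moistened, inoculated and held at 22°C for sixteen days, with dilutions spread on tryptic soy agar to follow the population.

A population that starts at N0 and undergoes d net doublings reaches N0 × 2^d. A nonselective plate also counts any other organisms able to grow on it, so the total is N = N0 × 2^d + S.

Using log2(N/N0) assumes that S is zero. Yet dry soil can retain living Deinococcus after very high doses, and killed biomass supplies food after rewetting. Until resources run short, S = S0 × 2^(t/g), where S0 is the initial survivor density, t is time and g is doubling time. Twenty doublings multiply a population about a millionfold, so an undetectable S0 could dominate N. Typical survivor numbers are not well established, and the procedure must therefore check for them.

1. Because S becomes visible with time, wet and incubate samples from each batch, plate them periodically and watch the plates for at least a week.
2. Because competitors can reduce d itself, eliminate any you find. Autoclave the soil in its final vessels within a few days of inoculation, initially trying 123°C for 20 minutes with about 50 g of moist soil in a 500 mL bottle. Retest it, and treat all vessels equally because heating alters the soil.
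3. Because S may emerge late, plate replicate, identically maintained uninoculated vessels at every sampling through the last. State the detection limit.
4. Obtain N0 by plating immediately after adding washed cells, then follow the counts to their plateau.
5. Obtain the inoculant fraction f by dividing the count on rifampicin agar by the parallel nonselective count. Control soil must yield nothing on rifampicin.
6. Since fN = N0 × 2^d, calculate d = log2(fN/N0), with both counts per gram of dry soil.

Blank controls and confirmed identity justify setting f to one without further sterilization. If neither was checked, N merely caps the recoverable inoculant, and its rise does not demonstrate that the strain grew.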